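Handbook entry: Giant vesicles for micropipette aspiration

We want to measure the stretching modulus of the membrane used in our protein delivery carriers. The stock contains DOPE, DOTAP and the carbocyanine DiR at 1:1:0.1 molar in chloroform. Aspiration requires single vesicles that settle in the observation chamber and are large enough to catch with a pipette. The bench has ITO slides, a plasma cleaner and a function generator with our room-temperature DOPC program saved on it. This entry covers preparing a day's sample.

The DiR makes up about 5 mol% of this membrane, enough to change its structure. Equimolar DOPE/DOTAP alone forms bilayers from 4 to 60 °C, but with this much dye the bilayers can become connected by 20 °C. **Swell this stock near 3 °C.** The saved program will give essentially no usable vesicles at room temperature, even with plasma cleaning and a stronger field.

1. Spread about 15 µL of roughly 1 mg/mL lipid on nitrogen-plasma-cleaned ITO slides. Dry under vacuum for 15 minutes to remove the chloroform.
2. Assemble with a 1 mm spacer and fill with 150 mM sucrose, which will later make the vesicles sink.
3. Hold the chamber at 3 ± 1 °C throughout three hours of swelling. This is the decisive step. The complete mixture is lamellar in the cold, which probably lets its layers separate.
4. Apply a higher AC amplitude than for DOPC, finding the value by stepping upward in cold runs. Record diameter as well as yield, because colder swelling with stronger, faster fields can give smaller vesicles.
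5. Coat the observation glass with 1 mg/mL avidin for 10 minutes and rinse, so that fewer vesicles stick.
6. Transfer into osmotically matched glucose and wait 30 minutes at 20 °C. Count only settled vesicles, since failed preparations can contain floating multivesicular objects. Finished vesicles can be imaged at room temperature.

If nothing sinks, measure the actual swelling temperature before changing the coating. Keep vesicles that have fluid patches about twice as bright as their surroundings or show no flickering, since both occur in good preparations.

Treat 3 °C as a working value. The fix is empirical, and its link to phase behavior is inferred. Whenever the formulation changes, compare cold and room-temperature swelling with everything else identical.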